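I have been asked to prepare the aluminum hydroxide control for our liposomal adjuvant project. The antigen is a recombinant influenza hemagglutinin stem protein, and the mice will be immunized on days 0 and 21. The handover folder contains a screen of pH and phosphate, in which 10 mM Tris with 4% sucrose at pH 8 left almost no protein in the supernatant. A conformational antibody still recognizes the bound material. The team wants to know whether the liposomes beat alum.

Most people would take the buffer with the best binding and book the mice. But binding only tells me where the protein is, and nobody has varied salt. Alum in low salt can adsorb over 90% of an antigen and still immunize much worse than an equally well adsorbed version in saline. The penalty might be tenfold or more in protective dose, though that is a loose estimate. Our liposomes could win merely because I made a weak control.

First I need the ionic strength of the injected mixture, I = ½Σcz², summing each ion's concentration times its squared charge. About half the Tris is charged at pH 8, so with its chloride it gives roughly 5 mM. Sucrose adds nothing, and an alum stock in water lowers the value further.

My lead candidate will therefore be 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all as final concentrations. PBS is my alternative, although its phosphate competes for the alum surface.

I will remeasure adsorption and epitope integrity in each. Binding of 70–80% would not put me off, but under 20% would worry me. I will also fix the mixing and holding times and check that batches settle alike. I have no ideal particle size to aim for, and aggregation is only a proposed explanation for why salt helps.

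The mice will decide. I will give 0.1, 1 and 10 µg of antigen with constant aluminum and choose by IgG across doses, ideally backed by a functional assay. If we can afford only one alum formulation, it will be Tris–NaCl. Otherwise I will add the same recipe without NaCl, because the evidence is narrow and does not fully separate salt from Tris concentration.

Finally, I will confirm that the benchmark beats antigen alone and compare it with the liposomes after each injection, since boosting can change the verdict.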